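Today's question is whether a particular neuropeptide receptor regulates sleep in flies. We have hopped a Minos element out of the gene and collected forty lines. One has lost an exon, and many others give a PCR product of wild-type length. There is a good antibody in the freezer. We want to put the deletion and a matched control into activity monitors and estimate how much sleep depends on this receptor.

Stain all the lines for the receptor, beside wild-type and null flies, before you choose that control. An excision line can have a normal band and intact exons yet make no detectable protein, since PCR sizing overlooks small or distant changes. Choose that line, and you compare mutant with mutant and may conclude that the receptor does nothing. We don't know how often this happens, so require normal protein and normal sleep in your control. If a line stains poorly, test complementation against a deficiency, then sequence the whole locus, introns included.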